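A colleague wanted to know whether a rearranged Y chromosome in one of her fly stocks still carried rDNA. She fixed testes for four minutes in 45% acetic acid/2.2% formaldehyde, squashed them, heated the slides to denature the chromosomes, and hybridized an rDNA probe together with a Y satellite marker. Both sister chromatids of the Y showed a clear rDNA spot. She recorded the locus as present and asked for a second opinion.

Her reading is sound. That fixative is a concern in chromosome orientation FISH, where probes must bind only after a BrdU-containing strand has been digested away. There, acid damage can produce signal without BrdU, so 13% acetic acid/4% formaldehyde is used instead. She, however, denatured her chromosomes with heat. Both strands were deliberately exposed, and a spot on each sister is exactly what should appear. Nothing in her conclusion depends on selective strand removal. She should keep the 45% fixative and report that this Y carries rDNA.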